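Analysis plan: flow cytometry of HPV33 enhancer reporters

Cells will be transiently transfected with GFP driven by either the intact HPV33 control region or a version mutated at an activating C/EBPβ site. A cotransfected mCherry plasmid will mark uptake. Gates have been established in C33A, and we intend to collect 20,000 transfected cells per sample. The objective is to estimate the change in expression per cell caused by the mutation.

The proposed host, C33A, is deficient in the chromatin-remodeling ATPases BRM and BRG1. Possibly for that reason, activating C/EBPβ site mutants look nearly wild type there, even those that fall roughly fourfold in HeLa. Collecting more events would only sharpen a ratio near 1. Because the evidence is limited and laboratories disagree, the operator will verify host suitability first.

**Qualification.** Both reporters and a validated activating-site mutant will be piloted in C33A, HeLa and, if available, primary keratinocytes. A host qualifies when the validated mutant reproducibly lowers expression. Induction by added C/EBPβ will not count, since it may be indirect. Neither will a working repressive site.

**Estimation.** For each independent transfection, we will calculate median GFP/mCherry among mCherry-positive cells, then log2(mutant/wild type). Cell types will be analyzed separately, with replication set from each one's pilot variance.

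**Null results.** We will declare equivalence only if the 90% confidence interval lies within ±0.32 log2 units. Equivalence in C33A, together with lost binding in vitro and a decrease in a qualified host, will be interpreted as cell-type dependence.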